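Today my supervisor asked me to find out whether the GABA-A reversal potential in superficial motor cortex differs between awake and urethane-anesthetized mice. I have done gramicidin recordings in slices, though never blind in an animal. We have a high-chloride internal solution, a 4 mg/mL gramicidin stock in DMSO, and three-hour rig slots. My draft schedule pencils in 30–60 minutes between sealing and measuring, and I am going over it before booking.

My penciled allowance is three to six times too long. If I add stock to 80 μg/mL in solution warmed to 37 °C, vortex for 40 seconds, sonicate for 20, and use it straight away, a good patch should approach 50 MΩ in about 10 minutes. One that hasn't passed 100 MΩ by then is reportedly a lost cause. Three hour-long failures would swallow my whole slot, whereas three prompt decisions cost half an hour of waiting.

So each seal gets a stopwatch and a series resistance reading every minute. A steady value below 100 MΩ means I start measuring, and a higher one at 10 minutes means a fresh pipette.

After slices, such a quick drop will look like rupture to me. The real warning is a reversal potential that jumps toward 0 mV and stays there.

The 10-minute figure comes from practice in a single lab, so I'll overlay my first resistance curves, good and bad, to see whether my successes finish comfortably inside it.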